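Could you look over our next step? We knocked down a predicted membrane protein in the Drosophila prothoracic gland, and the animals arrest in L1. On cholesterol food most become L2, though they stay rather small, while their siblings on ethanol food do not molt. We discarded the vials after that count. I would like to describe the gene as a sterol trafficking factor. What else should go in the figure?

Those L2 larvae are small, and you have seen only one molt. Extra cholesterol can achieve that through residual activity in a broadly weakened pathway.

Repeat with vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone. Stage everything on day 5 at 25°C, and plot each precursor's L3 fraction beside ecdysone's. Keep the cholesterol vials, because trafficking becomes a good candidate only if development is essentially normal. An abrupt rise between neighboring compounds locates the last limiting step, whereas progressive improvement suggests that many enzymes are low, which ring gland transcripts can test.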